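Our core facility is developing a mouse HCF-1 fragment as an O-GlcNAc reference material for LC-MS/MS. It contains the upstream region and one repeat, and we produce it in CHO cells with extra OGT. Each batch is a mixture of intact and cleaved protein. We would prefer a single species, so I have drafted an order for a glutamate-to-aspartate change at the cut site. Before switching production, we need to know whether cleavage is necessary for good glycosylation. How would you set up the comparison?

A quick comparison with that mutant would probably tell you that cleavage is necessary, and you might abandon an intact standard for no good reason. The native glutamate weakens binding to OGT carrying UDP-GlcNAc. Even aspartate can lower upstream glycosylation, probably because the enzyme lingers on a tight site it cannot cut. You need to stop OGT from docking there.

1. Make your lead candidate a repeat with alanines replacing the threonines at positions 17, 19, 21 and 22. Leave glutamate 10 alone. Order a complete repeat deletion as confirmation, and use the aspartate version only to look for trapping.

2. Before sending the order, check that trypsin gives a usable upstream peptide. If you must add lysines, add them to all versions, including wild type, and confirm that cleavage and total glycosylation are unaffected.

3. Check by immunoblot that each mutant stays intact. Compare OGT binding in buffer containing UDP-GlcNAc, because the tighter binding is masked without it or with UDP. Also confirm that your upstream region binds OGT alone. If it relies on the repeat, docking mutants cannot isolate cleavage.

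4. Analyze the intact and cleaved wild-type species separately, together with all three mutants. Using the same peptide throughout, divide each glycoform's peak area by the combined area of every form, counting the sugar-free one.

5. Read the profiles together. If both wild-type species resemble the docking mutant and deletion, cleavage has little effect and either mutant is a production candidate. A loss restricted to aspartate comes from that substitution. A loss in both candidates could come from missing cleavage or weaker recruitment.

Use several independent batches. The supporting evidence rests largely on one peptide with little replication, and sequestration has not been shown directly in cells, so let your batch variation determine which differences count.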